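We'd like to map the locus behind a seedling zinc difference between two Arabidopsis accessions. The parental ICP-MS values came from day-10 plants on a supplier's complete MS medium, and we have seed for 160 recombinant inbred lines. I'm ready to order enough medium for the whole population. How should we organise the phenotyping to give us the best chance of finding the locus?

Zinc values like these arise from each genotype's response to everything in the agar. Purchased MS sometimes includes citrate (50 µM in one formulation) beyond the standard ingredients, and it can reduce plant iron and separate genotypes for zinc. You might unknowingly map a citrate response.

Whether accessions behave this way is uncertain, so first regrow both parents on MS assembled from separate salts, with 0, 50 and 100 µM citrate at equal pH. If the gap holds throughout, map on the baseline. If it needs citrate, add that deliberately and describe the loci as conditional.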